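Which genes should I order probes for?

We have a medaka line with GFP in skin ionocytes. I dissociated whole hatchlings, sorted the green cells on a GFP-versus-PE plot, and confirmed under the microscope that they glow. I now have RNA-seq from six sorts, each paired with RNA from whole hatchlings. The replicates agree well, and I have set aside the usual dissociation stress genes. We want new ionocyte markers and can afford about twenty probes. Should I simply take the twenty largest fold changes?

Best answer: First find out which organ normally makes those twenty. Hatchlings have a working pancreas, and a few co-sorted digestive cells can fill the top of your list. They may be autofluorescent or weakly express your reporter. Either kind can pass your gate, glow under the microscope and return in every replicate.

For a gene exclusive to one cell type, enrichment is roughly (s·x + b)/(r·x + b). Here s and r are that type's shares of sorted and reference RNA, x is expression within it, and b is background or a pseudocount. Very abundant enzyme transcripts approach s/r, so a hypothetical contaminant supplying 4% of sorted RNA and 0.2% of reference RNA approaches 20-fold. Modest ionocyte transcripts are squeezed towards one.

I would proceed like this.

1. Label the leading genes by tissue. Set aside any block from one unrelated organ, and flag genes that rise and fall with it across your sorts.
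2. Find known ionocyte-restricted genes in the ranking and search at least that deep, even if it means going past the first hundred. A widely expressed gene with little enrichment may still be present in ionocytes.
3. Choose probes across that range for in situ hybridization in intact hatchlings, expecting many to disappoint. Check stress-like candidates before discarding them. Using qPCR on sorted RNA would only reproduce any contamination.
4. Before sorting again, run GFP-negative siblings through the same gate. Their positive-event rate divided by the transgenic rate estimates the autofluorescent share. Tighten the gate if it is appreciable.
5. Image the viscera for faint GFP, and test a pilot sort by qPCR for elastase, trypsin and chymotrypsinogen. If they are enriched, remove the viscera or require a second label.

The last two steps are reasoned precautions, so repeat the enzyme assay to see whether they helped. Your sort may also prove clean.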